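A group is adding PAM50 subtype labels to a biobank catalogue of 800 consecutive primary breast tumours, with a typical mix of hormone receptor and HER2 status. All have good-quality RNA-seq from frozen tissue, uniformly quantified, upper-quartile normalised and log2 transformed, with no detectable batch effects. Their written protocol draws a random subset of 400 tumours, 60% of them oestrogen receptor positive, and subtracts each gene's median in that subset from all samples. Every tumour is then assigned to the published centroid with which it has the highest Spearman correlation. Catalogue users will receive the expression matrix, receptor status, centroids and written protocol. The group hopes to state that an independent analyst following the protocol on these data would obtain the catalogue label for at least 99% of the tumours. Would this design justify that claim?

The independent analyst starts with the same matrix and centroids, so RNA quality, quantification and normalisation cannot separate their labels from the catalogue's. Whether 60% oestrogen receptor positivity is the ideal balance matters for biological accuracy, but both parties use it. Spearman correlation is also deterministic once its inputs are fixed.

One input is never handed over, however. The protocol tells users to draw 400 tumours at random, without saying which 400 the group drew. If about three quarters of the cohort are receptor positive, each draw takes 160 of roughly 200 negative tumours but only 240 of roughly 600 positive ones. Two analysts will therefore subtract different medians.

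Are those differences big enough to matter? With samples this large, I expect them to be around a twentieth of a gene's standard deviation, and perhaps more where the median falls in a sparse part of the distribution. Each gene shifts by its own amount, so ranks within a tumour change, and rank correlation gives no protection. A clearly basal-like tumour will keep its label. But luminal A and luminal B lie along a continuum, and a consecutive series will contain many tumours close to that boundary or another.

The claim allows only eight disagreements. If, for illustration, forty tumours had their top two correlations close enough to be vulnerable, and a quarter switched, it would already fail. I cannot get the true rate without the data, but disagreement of one to a few percent is plausible, and it would vary between analysts who had all followed the protocol correctly.

I therefore would not accept the claim on this design. I would have the group release the fifty centring medians at full precision and rewrite the protocol to subtract those fixed values, then have someone regenerate the labels from the released files alone. With the random draw removed from the user's task, I would confidently expect all 800 to match.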